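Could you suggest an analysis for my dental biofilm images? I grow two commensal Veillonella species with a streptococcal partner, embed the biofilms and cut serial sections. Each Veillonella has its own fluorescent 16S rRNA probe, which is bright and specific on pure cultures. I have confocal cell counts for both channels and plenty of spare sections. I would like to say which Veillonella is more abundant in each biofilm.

Hybridize an adjacent section of every biofilm with a probe covering all Veillonella before ranking the two. Probes that perform well on pure cultures can still miss cells in mixed material, making the better-detected species look more abundant. In matching regions, check whether the species densities, A and B, add up to the genus density, G. If they fall short beyond sampling variation, report A/G, B/G and the remainder as unassigned, without sharing it out. Those cells could all belong to either species, so name a winner only if its own count clearly exceeds half of G.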